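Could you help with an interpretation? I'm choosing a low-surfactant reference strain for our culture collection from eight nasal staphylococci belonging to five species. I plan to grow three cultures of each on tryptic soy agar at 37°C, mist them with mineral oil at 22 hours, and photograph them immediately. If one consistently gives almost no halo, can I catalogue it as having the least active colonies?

Your candidates may differ in something besides activity that also sets the reading. Whenever that is so, those with more of the extra trait read high and those with less read low, however often you repeat the measurement. Dopamine transporter brain scans have this problem. Scaling a small head to a standard template leaves the target region oversized, so a fixed number of its brightest voxels samples only the core, and binding reads too high.

Your equivalent of a small head is a surfactant that moves easily over agar. Different staphylococci make different phenol-soluble modulins, and the less soluble of these peptides probably remain close to home. Your supposedly weak reference could be an active strain, which would mislead everyone who used it. Nobody knows how often this happens.

Since a small halo can belong to the strain with the strongest colony extract, test all eight by drop spreading too. Scrape unsprayed colonies of the same age into 500 µL of sterile water each, vortex for 10 seconds, and pipette 20 µL onto Parafilm. Compare diameters at one minute with water and 1% SDS. Choose a strain that is low in both assays, and list it as inactive only if both are negative.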